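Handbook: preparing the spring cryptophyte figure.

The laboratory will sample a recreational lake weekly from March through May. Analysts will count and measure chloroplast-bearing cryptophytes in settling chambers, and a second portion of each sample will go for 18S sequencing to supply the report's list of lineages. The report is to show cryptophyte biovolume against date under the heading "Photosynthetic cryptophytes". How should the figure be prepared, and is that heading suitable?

Such a heading needs checking when the curve comes from sequence reads. Spring reservoir water can contain many cells that bind a cryptophyte probe yet show no plastid, and removing CRY1 and Goniomonas does not necessarily exclude them from the reads. Here, a cell enters the curve only after an analyst has seen its chloroplast, so the routine procedure applies.

1. Fix each microscopy sample promptly in Lugol's solution and store it in the dark. Cryptophytes are fragile, and light degrades the preservative.
2. Bring the bottle to room temperature, mix it gently and fill a chamber of known volume. Leave it level for the full settling time for that chamber height, so that small cells reach the bottom.
3. Count chloroplast-bearing cryptophytes by size class over a recorded area. Separate classes are needed because a few large cells can outweigh many small ones.
4. Calculate cells per millilitre as the count multiplied by the ratio of chamber floor area to examined area, divided by the millilitres settled. This makes dates with different counting effort comparable.
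5. Measure cells in each class and apply the laboratory's usual geometric shapes. Multiply concentration by mean cell volume and sum the classes. Divide cubic micrometres per millilitre by one million to obtain cubic millimetres per litre.
6. Put the 18S lineages in their own table, including CRY1 and Goniomonas if detected. Reads contribute nothing to the biovolume calculation, so this figure requires no read filtering, probe work or comparison of reads with counts.
7. Plot biovolume against sampling date, state the counting method in the caption, and issue the figure under the heading "Photosynthetic cryptophytes".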